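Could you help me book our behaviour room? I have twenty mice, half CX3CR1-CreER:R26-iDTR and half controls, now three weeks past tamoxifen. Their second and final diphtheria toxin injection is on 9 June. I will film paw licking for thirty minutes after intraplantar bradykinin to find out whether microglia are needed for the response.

Most people would book 10 June to catch maximal depletion. However, despite your three-week gap, the toxin also kills pain-promoting macrophages in the dorsal root ganglia, so less licking could reflect either loss.

Book 12 June for both bradykinin and filming. By that third day, ganglion macrophages should be back to normal numbers while spinal microglia are still mostly gone. Support for this timing is slim, so stain tissue from the filmed mice. Credit microglia only if the cord is depleted while ganglia and paw skin match controls.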